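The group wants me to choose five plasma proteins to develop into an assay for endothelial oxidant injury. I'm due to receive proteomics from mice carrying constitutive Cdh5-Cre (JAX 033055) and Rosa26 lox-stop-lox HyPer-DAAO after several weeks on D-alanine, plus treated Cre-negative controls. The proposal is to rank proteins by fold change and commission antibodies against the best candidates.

First I need plasma from identically treated mice carrying that allele with Tie2-Cre (JAX 008863). Our current driver also targets almost all lumbar dorsal root ganglion and nodose neurons, so my top hits could reflect nerve damage. Under Tie2-Cre, expression is undetectable in dorsal root ganglion neurons. Its nodose status is uncertain, and organs with vagal input release plasma proteins, so I'll request nodose staining too. Once those neurons prove negative and both crosses show vascular enzyme activity, I'll pick my five from the changes they share.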